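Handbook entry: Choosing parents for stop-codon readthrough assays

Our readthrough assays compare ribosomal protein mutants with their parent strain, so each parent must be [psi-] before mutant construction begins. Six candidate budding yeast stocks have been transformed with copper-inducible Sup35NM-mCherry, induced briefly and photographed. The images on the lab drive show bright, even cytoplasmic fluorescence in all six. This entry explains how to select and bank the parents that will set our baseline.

The natural first move is to bank any stock that glows evenly. However, [PSI+] strains usually look that way with Sup35NM-mCherry too, probably because cleavage releases soluble fragments that still fluoresce. An overlooked prion would inflate baseline readthrough.

1. Mark all six stocks undetermined and retransform with Sup35NM-GFP or Sup35NM-TagRFP-T. This matters most, because these fusions reveal aggregates that mCherry misses.
2. Put the same plasmid into known [PSI+] and [psi-][pin-] strains, so that you can see what each answer looks like.
3. Induce everything together with 50 µM copper sulfate, stopping once the positive control has clear foci. Longer expression encourages new aggregation. If that control stays diffuse, approve nothing, since the assay has not shown that it can detect the prion.
4. Compare each stock's fraction of cells with foci against both controls. Tally rings and rods separately, because they suggest new aggregates in [psi-][PIN+] cells.
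5. Bank stocks that match the negative control and lack SDS-resistant Sup35 on a semi-denaturing agarose gel, which checks status independently of the tag. Use uninduced cultures for both, since overexpression can create [PSI+].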